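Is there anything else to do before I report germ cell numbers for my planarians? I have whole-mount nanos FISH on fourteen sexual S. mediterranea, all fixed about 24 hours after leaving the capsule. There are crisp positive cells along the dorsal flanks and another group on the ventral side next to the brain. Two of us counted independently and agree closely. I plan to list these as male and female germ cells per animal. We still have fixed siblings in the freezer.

Stain those siblings for nanos and piwi-1 in different channels, with DAPI. Expect around 60% of the nanos cells beside the brain to lack piwi-1. They are probably somatic, which would make your female figure about 2.5-fold too large. Your male figure should hold. Agreement between scorers cannot reveal this, since you are both seeing real nanos expression.

Score the two regions separately and leave out the eyes. Judge each channel independently, accepting a cell only when both signals wrap the same nucleus in an individual confocal slice. Projections can place a piwi-1-positive neoblast over its neighbor. Report double positives per animal, and list nanos-only cells outside that total.

Before rejecting cells, make sure that piwi-1 is clear in neoblasts at the same depth and in nearly all dorsolateral nanos cells. Don't swap in klf4l, which labels only a little over half of female hatchling germ cells.

To rescue your fourteen counts, multiply each regional count by the siblings' double-positive fraction for that region, estimating uncertainty across animals. The evidence behind the expected percentage is thin, so your own fraction is preferable.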